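A detector reports how much light arrives, and anything in a specimen that alters that amount can be mistaken for the label. Plant microscopists meet this when they tag a protein with green fluorescent protein (GFP). Chloroplasts can show a green rim of their own, placing the protein somewhere it isn't. The ring looks convincing, so it takes untagged cells, imaged identically, to reveal that no tag is needed.

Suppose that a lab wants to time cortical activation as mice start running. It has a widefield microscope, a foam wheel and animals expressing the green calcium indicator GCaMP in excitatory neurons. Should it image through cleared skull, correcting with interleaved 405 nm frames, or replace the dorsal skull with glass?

Here too, the specimen has its own say in the measured colour, and a plausible pattern could be credited to the label. The interfering pigment is in blood, and the persuasive shape is a prompt rise. Unlike chloroplasts, blood acts by absorbing: less of it in the path means a brighter image. Early activation would be overstated, and since the interference changes with behaviour, the control must run too.

Choose glass if the surgery is feasible. Through cleared skull, running onset can produce a fast rise and a slow decline with no calcium indicator present, the rise possibly from constricting vessels. A 405 nm reference cannot be assumed to remove this. Glass largely eliminates the fast artifact but leaves the slow one, so also image mice expressing calcium-insensitive GFP, with matching windows, expression and running speeds. Process both groups identically, and time only those responses that clearly exceed the control.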